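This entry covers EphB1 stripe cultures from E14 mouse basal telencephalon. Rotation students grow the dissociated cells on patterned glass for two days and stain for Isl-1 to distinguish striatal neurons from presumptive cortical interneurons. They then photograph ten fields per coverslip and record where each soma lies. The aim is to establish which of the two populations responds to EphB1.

Most people first coat at 10 µg/mL and trust that dose once interneurons avoid it. Stopping striatal neurons can take more.

1. Run 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody beside 10 µg/mL with 30 µg/mL, because the weaker coating may reveal only repulsion.
2. Include matched Fc controls to exclude nonspecific sticking.
3. Compare densities on and off stripes by population, because opposite responses cancel.
4. Recheck each protein lot, because the threshold is poorly defined.
5. Film accumulating cells before claiming arrest, because attraction looks similar after fixation.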